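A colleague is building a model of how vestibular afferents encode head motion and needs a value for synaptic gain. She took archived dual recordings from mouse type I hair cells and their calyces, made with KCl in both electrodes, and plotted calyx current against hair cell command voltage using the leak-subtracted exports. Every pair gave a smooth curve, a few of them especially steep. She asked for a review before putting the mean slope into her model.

Averaging every responsive pair assumes each had an intact hair cell. An unsealed KCl electrode expels K+ onto the calyx during depolarization, also giving smooth curves and corrupting the gain.

Reopen the unsubtracted hair cell traces for those same sweeps, because subtraction conceals the failure. Keep only blocks showing membrane capacity transients and voltage-gated currents, and drop those whose current-voltage plot is a straight line through zero. Equal calyx jumps at onset and offset, with a slow time constant matching the calyx's own step response, corroborate the artifact. Then refit the gain.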